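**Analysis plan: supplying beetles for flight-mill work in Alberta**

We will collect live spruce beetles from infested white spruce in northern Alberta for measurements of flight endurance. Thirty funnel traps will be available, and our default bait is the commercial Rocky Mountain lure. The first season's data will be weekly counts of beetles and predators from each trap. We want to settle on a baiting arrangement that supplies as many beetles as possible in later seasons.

**Rationale.** A commercial lure cannot be assumed to give the largest catch. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes catch several times as many spruce beetles as the Atlantic lure, with far fewer of the predator *Thanasimus dubius*. The Rocky Mountain lure also trails well behind there. The blend may match eastern beetles' own pheromone, or it may be more attractive in any region. Its advantage is not established in Alberta, so we will compare before switching.

**Treatments.** All traps will carry identical spruce terpenes, releasing 120 to 130 mg per day at 25°C, with one of these baits:

1. The reference will be our commercial lure.
2. The first candidate will be racemic MCOL and racemic seudenol, each releasing 2 to 4 mg per day at 25°C.
3. The second will be that pair plus frontalin at 1.5 mg per day at 20°C, since it is unclear whether omitting frontalin contributes to the gain.

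**Layout.** During local flight, we will run ten blocks of three traps, randomizing baits within blocks and keeping traps at least 15 m apart.

**Counts.** We will identify specimens so that other *Dendroctonus* do not inflate the totals, then sum spruce beetles and predators separately for each trap. Each candidate will be compared with the reference in its own block.

**Scope.** The outcome will show which funnel-trap lure works locally, without explaining why. It will not apply to tree baits, which in western Canada are not improved by adding MCOL or seudenol to frontalin.

**Decision.** We will keep the commercial lure unless a candidate beats it consistently across blocks. If one does, we will adopt it. If both do, we will include frontalin only if the extra beetles justify any extra predators caught, and otherwise use MCOL, seudenol and terpenes.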